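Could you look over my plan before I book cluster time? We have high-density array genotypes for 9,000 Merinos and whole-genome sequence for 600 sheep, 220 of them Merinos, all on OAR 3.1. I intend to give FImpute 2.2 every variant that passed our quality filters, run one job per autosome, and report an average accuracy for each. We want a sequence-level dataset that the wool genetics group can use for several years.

A quick run could leave you without chromosome 10, and with reassuring averages that conceal bad regions elsewhere. FImpute can abort a chromosome over a few megabases crowded with sequence variants but holding too few array markers to distinguish haplotypes. Ordinary quality filters miss this.

1. Before writing inputs, count variants and array markers in non-overlapping 1-Mb windows. Flag windows well below the chromosome's median for markers, especially if they are well above it for variants. No threshold has been validated.

2. Remove chromosome 10 at 70–74 Mb from the reference genotypes, target genotypes and map, then renumber the marker indices. These coordinates hold only for OAR 3.1, and evidence for the crash is thin, so check your own counts there.

3. Keep but flag the major histocompatibility complex, at about 25–28 Mb on chromosome 20. Expect weak patches on chromosomes 4, 7, 14 and 21 and at chromosome ends too.

4. If another job aborts, drop that chromosome's most extreme flagged block and rerun before blaming memory.

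5. Divide the sequenced Merinos into five groups. Take each out of the reference in turn, mask it to array density and impute it. Plot the mean correlation between true and imputed genotypes per window. Tell users to distrust associations where it falls below about 0.7, and list excluded intervals as untested.

6. If you can afford more computation, consider Eagle followed by Minimac3. Expect similarly accurate calls, slightly better dosages and a better chance of finishing, although the chromosome 10 block will probably still impute badly.

7. On that route, begin by keeping variants with R² above 0.4, then calibrate by plotting cross-validated accuracy against binned R². This can cost roughly a third of intergenic and two-thirds of missense variants, so save the rejects for anyone seeking causal mutations.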